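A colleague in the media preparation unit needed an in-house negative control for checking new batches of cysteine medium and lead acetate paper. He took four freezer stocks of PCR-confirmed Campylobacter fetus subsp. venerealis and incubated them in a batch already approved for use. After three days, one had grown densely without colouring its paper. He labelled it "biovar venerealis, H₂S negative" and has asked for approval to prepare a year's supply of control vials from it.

Hold off on the vials until the candidate has had five days of incubation and an L-cysteine transporter PCR. About one intermedius isolate in every five leaves the paper uncoloured on day three, and dense growth does not exclude this. Such a strain could later darken the paper during a batch check and get perfectly good medium rejected.

He should run the candidate in a sealed container, microaerobically at 37 °C, beside sterile medium and a known intermedius strain, and inspect it on days three and five. If its paper blackens while the sterile control's stays clear, it is intermedius and cannot serve as the negative.

Most slow producers will be exposed by then, but a few will not, which is why a persistent negative goes on to PCR. Approve the stock if it yields the 310 bp product. Reject it if it yields 714 bp, whatever the paper shows.

The longer reading is only lightly validated, so he should file both observations with the PCR result and check again if the medium changes.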